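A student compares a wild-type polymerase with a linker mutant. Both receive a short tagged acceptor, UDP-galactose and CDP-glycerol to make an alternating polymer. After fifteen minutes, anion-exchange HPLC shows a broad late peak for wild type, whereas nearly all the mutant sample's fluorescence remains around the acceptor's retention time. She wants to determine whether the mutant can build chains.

**1. Does the trace establish that the mutant is inactive?**

It does not. Neutral galactose makes a short acceptor elute sooner, and glycerol-phosphate makes it elute later. These opposing shifts can conceal five or more complete repeats despite their added charge.

**2. How should she test for short chains?**

She should mix quenched reactions 1:1 with 2 M sucrose and run a 25% polyacrylamide gel, first verifying that known short products separate from acceptor. She needs unreacted acceptor, wild-type, no-enzyme, no-acceptor and single-donor lanes. After fluorescence imaging and staining with Alcian blue and silver, an acceptor-dependent ladder or smear unlike the acceptor and single-transfer bands demonstrates chain building.

**3. What can the column still tell her?**

It can reveal one transfer when she supplies only the donor that the acceptor's end requires, because no second addition cancels the shift. That alone does not prove polymerization. It can also reveal long polymer, which a slow mutant may produce overnight with a hundredfold excess of both donors.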